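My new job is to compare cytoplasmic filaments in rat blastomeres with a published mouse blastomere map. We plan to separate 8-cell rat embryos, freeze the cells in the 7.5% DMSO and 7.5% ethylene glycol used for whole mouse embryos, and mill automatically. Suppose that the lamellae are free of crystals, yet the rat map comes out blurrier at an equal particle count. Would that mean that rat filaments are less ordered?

The species isn't the only thing changing. I would also be taking a treatment set for a large object and applying it to a small one. Wherever such a treatment is judged pass or fail, it can sit far above the necessary level without anyone knowing, while degrading something the test doesn't measure.

Here the test looks at ice, and what suffers is the contrast of protein against its surroundings. Single cells cool more readily than whole embryos, so I suspect that much of this cryoprotectant is unnecessary. If so, alignment would probably be worse than it need be, and I might publish a preparation difference as a species difference. The other group's microscope and milling could also contribute. A blurrier map alone wouldn't establish disorder.

For 35 µm mouse blastomeres, 2.33% of each agent is enough, roughly a third of the whole-embryo dose, and 1.75% falls short. That only tells me where to start in rat. I'll measure the cells and try 1.75%, 2.33%, 3.5% and 7.5% of each, loading in steps and spacing the cells well. Images at matched thickness and defocus should show whether contrast improves as the dose drops. For the comparison itself, I'll use the lowest concentration that vitrifies rat cells grid after grid.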